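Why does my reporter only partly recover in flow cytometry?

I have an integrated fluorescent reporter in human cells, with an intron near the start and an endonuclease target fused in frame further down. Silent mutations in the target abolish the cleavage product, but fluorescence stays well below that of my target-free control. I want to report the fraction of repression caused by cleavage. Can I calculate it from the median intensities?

Most people would divide the recovered fluorescence by the total repression. That undercounts cleavage if your silent mutations created a splice acceptor, because mis-spliced messages can be degraded or lose the reporter's function.

Inspect the edit for new acceptor motifs and check junctions by RT-PCR. Compare a small in-frame deletion that blocks cutting and leaves the protein functional. Then disable the upstream donor in both mutants and the original. If that closes the gap between mutants, suspect splicing, and calculate from the allele without new junctions. The precedent is one yeast gene, so verify it in your cells.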